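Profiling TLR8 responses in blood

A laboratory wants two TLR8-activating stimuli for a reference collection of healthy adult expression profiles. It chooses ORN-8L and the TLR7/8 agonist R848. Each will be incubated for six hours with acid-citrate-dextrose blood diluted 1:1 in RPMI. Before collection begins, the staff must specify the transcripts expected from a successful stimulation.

Agonists that share a receptor need not share an expression profile. Classify each by chemistry first, then base expectations on data matching the sample matrix, anticoagulant, and duration. R848, a small molecule, should induce both interferon-stimulated and inflammatory genes here. ORN-8L, an oligonucleotide, should induce predominantly IL-1/NF-κB genes, with interferon weak or absent. CpG-C behaves similarly. An interferon requirement borrowed from isolated mononuclear cells could therefore cause a sound reagent to be rejected.

Specify an inflammatory set (IL1A, IL1B, IL6, TNF, CCL3, NFKBIA) and an interferon set (IFIT1, ISG15, MX1, RSAD2). With each donor's unstimulated well as the baseline, calculate each set separately:

Score = 100 × (genes induced at least twofold) / (genes in the set).

Support for these expectations is narrow, and results vary among laboratories. Verify them with an ORN-8L dose series in donor-matched blood and mononuclear cells, alongside R848 and recombinant IFN-α. When the blood controls succeed, an ORN-8L interferon response confined to isolated cells points to the matrix. Endotoxin must also be excluded, and inflammation alone does not establish TLR8 dependence.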